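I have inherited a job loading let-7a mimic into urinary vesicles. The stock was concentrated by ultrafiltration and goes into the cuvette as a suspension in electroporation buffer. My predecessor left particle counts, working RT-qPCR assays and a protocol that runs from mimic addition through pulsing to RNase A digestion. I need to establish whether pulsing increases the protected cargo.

I will first set aside an unpulsed aliquot with the same mimic, digestion and storage, because reference-normalised enrichment over that control answers the question. Would anything need blocking? That applies when antibody beads are present to adsorb mimic and shelter it through cleanup. My ultrafiltered vesicles are free in buffer, so I will skip poly(A), which could depress the loading I measure. I can follow the inherited protocol, adding mimic directly and confirming that any gain disappears when detergent accompanies the nuclease.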